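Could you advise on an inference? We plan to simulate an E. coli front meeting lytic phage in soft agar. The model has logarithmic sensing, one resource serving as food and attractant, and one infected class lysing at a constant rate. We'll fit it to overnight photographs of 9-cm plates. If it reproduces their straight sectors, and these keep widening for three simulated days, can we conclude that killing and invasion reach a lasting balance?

You would be testing a model on the beginning of a process and trusting it about the end. Models that omit a slowly acting feedback can fit early data well, so that agreement says little about their forecasts.

The feedback here comes from attractant spared by killing, which pulls the flanks together after a small dish has run out of room. Only a narrow travelling infection remains. Merging food with attractant wrongly keeps boundaries straight, and exponential lysis timing wrongly keeps them diverging, so your apparent balance could come entirely from those choices.

Give nutrient and attractant separate equations. Split infection into about 1/CV² sequential stages, where CV is the latent period's coefficient of variation: 0.2 calls for 25. Fit chemotactic strength and diffusion to front speed, then, without refitting, check the predicted shapes against 48 hours of images from an oil-covered 24-cm plate.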